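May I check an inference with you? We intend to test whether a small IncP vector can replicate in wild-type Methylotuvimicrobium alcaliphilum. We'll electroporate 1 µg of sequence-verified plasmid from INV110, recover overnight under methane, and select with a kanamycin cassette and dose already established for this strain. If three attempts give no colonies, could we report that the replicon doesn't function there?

Most reviewers would question the selection first, but your marker and dose are already established.

The weaker point is that you would judge a sequence using DNA that also bears the stamp of another organism. Methylation acquired in the producing cell can decide whether a plasmid survives arrival, before replication is ever tested, and sequence verification doesn't normally report it. INV110 lacks Dam and Dcm. Although that helps with many recipients, in yours it can abolish transformation, so you could condemn a perfectly good replicon.

Blank plates would therefore support no conclusion about replication. M. alcaliphilum should be given plasmid from Dam⁺ Dcm⁺ E. coli, probably because the marks protect sites that it would otherwise cut. Remake yours in TOP10 or DH10B, and pulse it beside a known replicating vector from the same host and a no-DNA control. If IncP vectors still do poorly, try a recipient cured of the native plasmid before blaming the replicon. That plasmid may compete with them, so conjugation alone wouldn't settle the matter. Curing greatly improves conjugation, although its benefit for electroporation is only inferred.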